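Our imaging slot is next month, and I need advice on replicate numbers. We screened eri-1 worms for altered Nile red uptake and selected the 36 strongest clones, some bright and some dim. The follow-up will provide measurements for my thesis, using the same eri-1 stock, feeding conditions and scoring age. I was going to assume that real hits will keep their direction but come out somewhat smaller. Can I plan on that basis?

Yes, you can. Substantial reversals deserve their own prediction when hits move between an RNAi-enhanced strain and wild type, because the depth of silencing and the tissues affected may change. You are keeping the strain, feeding conditions and age the same, so that concern does not arise. The shrinkage you expect comes from selection, since the top scorers in a screen tend to have been helped by chance.

1. Estimate the variation between plates from your existing controls.
2. Choose replicate numbers to detect the smallest effect you would care about. Using the inflated screening estimates would leave you with too few plates.
3. Spread independent plates over several days, including empty vector and a pgp-2 control each day.
4. Report log2(knockdown/same-day empty vector) with a confidence interval, using only the new measurements.
5. Count a hit as confirmed when it shows a clear effect in its original direction.

There is no need to reserve microscope time for dilution series or tissue-restricted strains. If a clone gives a surprising result, begin with routine checks of its identity and plate position.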